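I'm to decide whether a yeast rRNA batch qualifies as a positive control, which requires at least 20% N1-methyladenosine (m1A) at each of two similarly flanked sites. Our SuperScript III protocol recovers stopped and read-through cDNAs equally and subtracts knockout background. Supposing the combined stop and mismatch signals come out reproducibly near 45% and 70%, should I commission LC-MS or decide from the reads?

I'd be reading two targets by one rule, and a rule suited to the responsive one overestimates how well the other responds. Gene delivery has that problem when doses worked out on cells with a good receptor are applied to cells with only a poor one.

It could well happen here. Similar flanks don't make m1A equally visible, because the enzyme copies it as plain A more often at some sites. I couldn't call the 45% site less methylated than the other.

But nobody wants a ranking. Silent bypass only hides methylation, so with background removed and recovery equal, each signal is a floor. Both floors would be far above 20%, and correcting for missed m1A could only raise them. I would decide from the reads and pass the batch.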